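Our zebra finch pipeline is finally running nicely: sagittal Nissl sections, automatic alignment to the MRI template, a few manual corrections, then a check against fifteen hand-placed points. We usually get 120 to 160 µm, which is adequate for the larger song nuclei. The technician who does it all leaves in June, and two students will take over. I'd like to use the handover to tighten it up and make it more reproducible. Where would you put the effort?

Put most of it into capturing the technician's judgement, since the manual corrections and point placement are what you lose in June. Your accuracy is adequate, so I'd leave the alignment method alone.

1. Build a reference set now. Archive four or five brains, including an awkward one, with raw images, transforms, corrections and points.
2. Have the technician illustrate all fifteen landmarks, with a rule for choosing the right section, since mediolateral position is easily misjudged in sagittal material. Record a few narrated correction sessions, plus blocking and cutting.
3. Have all three people place points independently on the same raw sections. Their disagreement suggests how much of your 120 to 160 µm could come from the check itself, and which definitions need rewriting. It will miss mistakes they share, so if time allows, also score them on template slices tilted and warped by known transforms. That is only a rough guide, since MRI looks different from Nissl.
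4. Freeze the software versions and template, put scripts in Git, and save errors before and after correction automatically. Test the installation on another computer.
5. Keep check points out of the corrections. Ideally one student aligns and the other checks, swapping between brains and sharing experimental groups evenly.
6. Agree a pass rule, such as a mean below 180 µm, with review of any point beyond 300 µm.

By April or May, have each student process a brain using only the written protocol. Whatever they need to ask goes into it while the technician is still there.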